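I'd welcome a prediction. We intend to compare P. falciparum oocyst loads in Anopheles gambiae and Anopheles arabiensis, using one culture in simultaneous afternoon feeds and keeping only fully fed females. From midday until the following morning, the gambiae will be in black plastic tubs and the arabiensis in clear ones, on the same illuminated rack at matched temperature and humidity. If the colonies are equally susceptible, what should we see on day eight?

Most people would ask about batch variation in gametocyte quality, but using one culture removes that difference.

Your containers concern me more, since each population has its own kind. A comparison then measures population and container together, and an apparently trivial feature of the housing can be reported as an inherited trait.

Black tubs shut out light around the meal. My tentative prediction is therefore more infection in the gambiae, even with equal susceptibility, which could lead you to rank arabiensis as the poorer vector.

That direction is borrowed from their relative Anopheles coluzzii, in which darkness from a few hours before feeding until the next morning gives higher oocyst prevalence and intensity. It happens with the same feeding hour and similar meals, so picking fully fed females is no safeguard. The mechanism is unknown, and your species may respond differently.

Use black tubs for both, starting three hours before the feed and ending about 18 hours after, with foil covers during feeding. To settle my suspicion, divide each colony between dark and lit cups in one incubator, and compare counts within each of several feeds.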